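Gluconate passes through a neutrophil's anion channels about a sixth as readily as chloride. I'd thought of it as impermeant. And those channels open during whole-cell recording even when swelling, their usual trigger, is prevented. Two precautions still leave enough current to distort a small signal.

My other reading was on iron-sulfur enzymes. Removing one of the cluster's three anchoring cysteines can leave much of the activity, probably because rebuilding with excess iron and sulfur fills the damaged site. Both times, a handicap gets mistaken for abolition.

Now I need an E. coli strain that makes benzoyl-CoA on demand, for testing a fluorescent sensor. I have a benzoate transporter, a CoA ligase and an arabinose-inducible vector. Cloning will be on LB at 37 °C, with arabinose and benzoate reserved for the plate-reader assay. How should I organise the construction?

I have two precautions as well, both incomplete. The uninduced promoter is my weakened enzyme, still working a little. LB is my gluconate bath, since its yeast extract carries traces of benzoate derivatives. With nothing to break down benzoyl-CoA, even that trickle could exhaust the small CoA pool. That's the likely, though unmeasured, reason why this pair can resist cloning. I'd be picking through broken plasmids and doubting my technique.

The electrophysiologist adds a blocker, but what's known to help here is an outlet. Adding a thioester consumer makes the plasmid larger and yet easier to get. I'll install biphenyl synthase first, then bring in the transporter and ligase. A slow consumer suits me, as it may handle the leak while letting benzoyl-CoA rise on induction. I'll measure that rise directly, and confirm uptake against a transporter-free strain, before testing the sensor.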